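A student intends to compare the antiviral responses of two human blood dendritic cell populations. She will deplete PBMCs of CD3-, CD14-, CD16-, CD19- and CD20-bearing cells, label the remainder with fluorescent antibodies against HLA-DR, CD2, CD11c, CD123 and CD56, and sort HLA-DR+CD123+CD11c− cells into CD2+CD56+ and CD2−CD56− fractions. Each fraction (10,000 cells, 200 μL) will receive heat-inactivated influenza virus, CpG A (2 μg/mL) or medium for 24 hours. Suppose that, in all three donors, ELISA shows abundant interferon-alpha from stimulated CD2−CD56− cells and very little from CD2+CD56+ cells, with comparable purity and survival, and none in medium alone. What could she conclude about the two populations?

Let's list what differs between the wells besides cell type. Donor, cell number, stimulus and sorting are matched, and purity and survival are comparable. However, only one fraction carries bound anti-CD56 and anti-CD2, so any effect of those antibodies would not cancel. The medium control cannot reveal suppression either, because it is already at zero.

Could that coating explain our result? It would have to nearly abolish interferon output over 24 hours, in response to both influenza through TLR7 and CpG A through TLR9. Antibodies against BDCA-2 can strongly suppress this response, but that receptor has a dedicated inhibitory effect and is absent from our panel. Neither CD56 nor CD2 is an established switch of that kind, and CD2-positive plasmacytoid cells can make abundant interferon after antibody sorting. A labelling artefact this large is unlikely.

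We should also ask whether the shared gate means shared identity. HLA-DR+CD123+CD11c− cells include both conventional plasmacytoid cells and AXL-positive transitional dendritic cells, which are enriched in the CD2+CD56+ fraction and make little interferon-alpha. That would explain the difference biologically, though it affects what we call the cells.

She can conclude that the populations differ functionally: under these conditions, CD2−CD56− cells are strong interferon-alpha producers, as expected of plasmacytoid dendritic cells, and CD2+CD56+ cells are poor producers. This does not show that the latter lack other antiviral functions, such as antigen presentation, or that they are a true plasmacytoid subset. Staining for AXL and SIGLEC6 would help settle their identity.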